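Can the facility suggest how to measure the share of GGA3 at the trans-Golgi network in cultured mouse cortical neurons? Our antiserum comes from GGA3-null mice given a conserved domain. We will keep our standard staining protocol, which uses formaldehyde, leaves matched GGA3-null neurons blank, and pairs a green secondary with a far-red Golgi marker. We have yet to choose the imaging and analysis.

Bleed-through should be negligible with dyes so far apart. An antiserum against one of several related proteins does raise a question of identity, since even a knockout host can make antibodies to the relatives it keeps. Where the target is scarce, these can mimic it, as GGA1 may mimic GGA3 in mouse skin fibroblasts. But that requires a signal which survives removal of the target, and your matched null neurons show none under this protocol.

You can therefore read the staining as GGA3 and use ordinary colocalization. Collect unsaturated confocal stacks at fixed settings, draw a mask from the Golgi channel, subtract background, and divide the green intensity inside the mask by that of the whole cell.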